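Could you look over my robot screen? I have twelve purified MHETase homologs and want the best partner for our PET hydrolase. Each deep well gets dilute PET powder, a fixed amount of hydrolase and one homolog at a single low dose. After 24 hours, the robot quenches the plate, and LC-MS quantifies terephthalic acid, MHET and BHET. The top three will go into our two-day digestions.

I would change the readout time first, because this screen could discard your best partner. Free MHETase can hinder PET breakdown even at low doses, and the reward for clearing inhibitory MHET arrives late. At 24 hours, conversion may slide downward with dose while the product gets purer. A useful intermediate dose may emerge only around 48 hours.

Prepare replicate plates to quench at 12, 24, 36 and 48 hours. On each, run every homolog at 1:6, 1:3, 1:2 and 1:1 molar ratios to the hydrolase, alongside wells without MHETase. Match the solids loading of your real digestions.

For each well, multiply the combined moles of your three analytes by 192.2 g/mol and divide by the PET mass loaded. Score that conversion as a fraction of the same plate's hydrolase-only value. Scores under one show net interference, but don't eliminate anything for an early low score. Rank homologs by their best dose at 48 hours.

This behavior hasn't appeared consistently across labs, and your homologs may cross over at different times or never. Inspect each time course and rerun the finalists' dose series.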